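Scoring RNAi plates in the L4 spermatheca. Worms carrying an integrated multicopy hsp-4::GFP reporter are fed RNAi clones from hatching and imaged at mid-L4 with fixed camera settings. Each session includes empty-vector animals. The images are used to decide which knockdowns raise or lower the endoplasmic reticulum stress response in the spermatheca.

1. Check what drives the reporter. In this tissue, the synthetic Wnt reporter POPTOP can brighten as nuclear POP-1 accumulates, even when a pathway activator is lost. Labs differ on that behavior, so POPTOP users should check it with a lit-1 mutant. This strain uses a native stress-responsive promoter instead of repeated TCF sites, so read brightness in the usual way.
2. Outline the spermatheca in animals of the same stage, because expression can change with age. Use unsaturated images, since saturation hides increases.
3. Subtract nearby background and divide by the background-subtracted mean of that session's controls. This makes sessions comparable.
4. Set hit thresholds from the spread among controls, so that ordinary variation is not scored as an effect.
5. Record brighter animals as having a stronger stress response and dimmer animals as having a weaker one. POP-1 imaging and seam cell counts are unnecessary, because they address a different pathway.
6. Repeat hits on fresh plates and verify the clones, to exclude plate effects and mix-ups.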